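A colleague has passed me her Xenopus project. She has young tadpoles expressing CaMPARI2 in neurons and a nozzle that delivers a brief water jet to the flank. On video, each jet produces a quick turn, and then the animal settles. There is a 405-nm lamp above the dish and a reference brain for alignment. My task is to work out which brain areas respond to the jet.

I should start each light pulse about 500-750 ms after the jet, even though the turn will be over by then. My instinct is to chase the calcium before it falls, but light arriving at 250 ms tends to leave less label and more variation between animals. Calcium buildup and slow switching of the indicator are the probable reasons.

This guidance rests on regional averages from one zebrafish behavior, and findings elsewhere are uneven. My plan therefore begins with a test in tadpoles.

1. I will write down the hindbrain areas that should respond to water movement and confirm that they are green, since even broad expression can skip cells.
2. I will pilot delays of 250, 500, 750 and 1,000 ms from jet onset, using about ten tadpoles per delay and the steps below. I will keep the delay that enriches those areas strongly and consistently.
3. Each pulse will last 250 ms, and each animal will receive about 100, because a few long exposures make noisier maps. That totals 25 s of light. I will measure irradiance at the dish, with 1.1 W/cm² as my reference.
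4. Jets will come about 45 s apart, and I will watch for habituation anyway.
5. Control animals will receive identical jets and pulses, except that the light goes off just as the jet comes on. Light alone would not match the slow effects of repeated stimulation. I will check that turning rates agree between groups.
6. After aligning the brains, I will take each area's red/green ratio, R, and compute log2(R / median control R) for each tadpole.

If the expected areas look dim and inconsistent, I will go back to the delay before increasing exposure. If the lamp itself disrupts the behavior, or the turns prove poorly locked to the jet, pERK staining may suit this project better.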